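Anyone studying mice with spinal cord compression would assume that shorter strides mean weaker legs. Yet the group that swims faster can walk worse, probably because it is more sensitive to pain and guards its paws. When a score responds to a second trait, groups differing in that trait can be ranked wrongly.

**Exercise**

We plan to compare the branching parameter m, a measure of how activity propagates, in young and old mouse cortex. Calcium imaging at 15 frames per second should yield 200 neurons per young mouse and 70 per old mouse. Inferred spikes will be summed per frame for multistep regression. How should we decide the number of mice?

**Solution**

The groups differ in how much is sampled, and if that feeds the score, replication only makes the error more convincing. Here m corresponds to stride length and neuron count to pain sensitivity. Old cortex may falsely appear to sustain activity less well.

Multistep regression can lose its tolerance of subsampling when a fixed set of neurons is summed into slow frames. It then underestimates m, severely below roughly 100 neurons in simulations. Mouse cortex needs its own check, so run a pilot with larger fields, refit random subsets, and plot m against count. Choose one count where the curves level off, provisionally 125 or more, and enlarge the fields in the main experiment so that old mice can reach it. Calculate mouse numbers from the between-animal spread at that count, allowing for animals that fall short.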